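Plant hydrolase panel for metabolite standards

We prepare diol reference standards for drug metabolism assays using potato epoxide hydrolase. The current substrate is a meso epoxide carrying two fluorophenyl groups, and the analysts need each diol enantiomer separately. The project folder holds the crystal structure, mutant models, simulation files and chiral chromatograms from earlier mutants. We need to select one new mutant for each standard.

1. Retain candidates regardless of their near-attack conformation counts. For diaryl epoxides, such counts may pick the major enantiomer no more reliably than a guess, however many trajectories you add. The controlling repulsions and ring conjugation appear to arise only in the transition state, so that is what we calculate.
2. Process the wild type and characterized mutants of each preference before the candidates. Evidence for the procedure is slim and does not cover this enzyme. Continue only if it reproduces the switches in preference.
3. Trim each model to roughly 300–350 atoms. Include the epoxide, nucleophilic aspartate, other catalytic residues and pocket lining, since omitted side chains cannot register a clash. Choose mechanistically appropriate protonation, add hydrogen caps, and lock selected boundary atoms to stand in for the protein scaffold.
4. Use B3LYP-D3(BJ)/6-31G(d,p) to optimize the bound reactant and the transition state for attack at each carbon. Spend most of your effort here, and test several substrate orientations, because a missed pose can change the winner.
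5. Run frequencies at that level to verify the stationary points and obtain zero-point energies. Add these, and same-level SMD solvation corrections at dielectric constant 4, to 6-311+G(2d,2p) single points to refine the comparison.
6. For each standard, take ΔΔE as the unwanted minus the wanted transition-state energy. The expected enantiomeric excess is about tanh(ΔΔE/2RT). Around 7 kJ/mol gives 90% at room temperature, so errors of a few kJ/mol matter. Regard gaps within the controls' error as ties.
7. View both structures to check that the result makes sense. Note pocket collisions, attacking oxygen contacts with ring hydrogens below 2.7 Å, departures from a 145° attack, and aryl dihedrals to the epoxide C–C bond far from zero. No one feature should override the energies.
8. Select wide positive gaps, after checking the barrier from the bound reactant, because a sluggish mutant may yield too little standard.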